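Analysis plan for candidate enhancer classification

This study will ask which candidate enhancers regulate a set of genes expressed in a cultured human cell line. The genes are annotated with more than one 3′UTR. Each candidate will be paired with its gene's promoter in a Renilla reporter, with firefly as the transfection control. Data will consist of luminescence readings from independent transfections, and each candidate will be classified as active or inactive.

Rationale. Classification will not rest on the standard SV40 polyadenylation site (PAS) alone. With the PTEN and NUDT21 promoters in MCF7 cells, enhancers can increase output from a weak proximal PAS without increasing SV40 output, and sometimes while lowering it. This is not established for other genes or cell types, so we will check for it at each locus.

Constructs. The central comparison crosses presence or absence of the enhancer with the SV40 or native proximal PAS, giving four plasmids. The proximal site, with about 100 bp of surrounding sequence, will replace SV40 entirely. We will not substitute non-proximal sites, which respond inconsistently.

Measurement. Reporters will be transfected at equal molarity in 24-well plates, scaled from 400 ng per well for 5,000 bp, with 100 ng of firefly plasmid. Plates will be read after 24 hours.

Primary analysis. For each PAS, fold change equals Renilla/firefly with the enhancer divided by Renilla/firefly without it. We will report both values and R, the proximal fold change divided by the SV40 fold change. If R lies within replicate scatter of one, SV40 is sufficient for those conditions. A higher R indicates an effect that SV40 hides, with roughly two to five expected for responsive combinations.

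RNA follow-up. R does not identify a cause. Before proposing improved processing, the likely explanation, we will assess stability with an actinomycin D chase, start sites with 5′ RACE, and read-through with qPCR using linearized plasmid, DNase-treated RNA and random hexamers. These checks will not settle whether an enhancer acts on cleavage, elongation or termination.

Endogenous analysis. Regardless of reporter outcome, we will perturb each element and quantify isoforms and total mRNA in resting and activated cells. At PTEN, an enhancer can be required for an induced isoform switch yet barely affect resting expression. Whether our genes behave similarly needs testing.

Decision rule. We will call a candidate inactive under the tested conditions only if neither reporter pair nor the endogenous analysis shows an effect.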